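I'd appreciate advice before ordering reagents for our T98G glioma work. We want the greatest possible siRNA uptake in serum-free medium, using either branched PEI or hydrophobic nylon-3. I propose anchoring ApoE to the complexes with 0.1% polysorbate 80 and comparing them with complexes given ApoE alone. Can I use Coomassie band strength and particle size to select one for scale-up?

Those criteria would steer you wrong. Polysorbate gives you a darker ApoE band, but either polymer then delivers no more than siRNA alone, even though PEI complexes retain almost their usual size.

Omit the anchor and simply incubate your complexes with ApoE at 12.5 µg/mL for one room-temperature hour. Expect a substantial uptake gain with nylon-3 and a small one with PEI. Confirm this by trypan-quenched cytometry beside uncoated complexes and free siRNA, then check silencing against a scrambled sequence. Scale up a coated version only if it outperforms the uncoated one.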